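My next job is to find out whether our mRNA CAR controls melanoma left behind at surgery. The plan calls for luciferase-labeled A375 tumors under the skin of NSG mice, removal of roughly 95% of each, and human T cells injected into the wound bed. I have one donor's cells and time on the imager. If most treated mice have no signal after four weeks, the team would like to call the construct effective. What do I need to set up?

A quick count of cures could credit our receptor with something ordinary T cells do. With subcutaneous U87-derived glioblastoma in NSG mice, unexpanded cells without a CAR, given locally after near-total resection, clear most or all tumors in about a month. That isn't established for melanoma, so I need to check our model. Coculture won't settle it, because those same mock cells barely kill in a dish.

I'll randomize mice with matched remnants to saline or mock cells, using our intended donor, preparation and dose, and image through week four. Frequent clearance with mock cells but not saline would mean that CAR-independent activity affects our endpoint.

I'll activate and expand all cells for about five days, adding CAR mRNA the day before injection. In the U87 model that still leaves about half of controls cleared, so I also want an early readout. I'll start with doses on days 0 and 5 and compare log bioluminescence with same-donor mock and irrelevant-CAR cells across days 2–8. Since I'm borrowing that window from another tumor and other CARs, I'm booking the imager through late follow-up as well.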